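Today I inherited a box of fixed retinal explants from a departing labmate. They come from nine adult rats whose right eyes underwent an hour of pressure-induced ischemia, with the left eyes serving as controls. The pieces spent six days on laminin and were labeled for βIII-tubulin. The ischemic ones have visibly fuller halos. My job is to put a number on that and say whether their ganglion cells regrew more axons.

Thresholding the halos would be quick, but what is in them? After ischemia I should expect extra astrocytes and Müller cells to crawl out, and my antibody will light up some of them. They alone could make a halo fuller.

Could I just discard anything with a nucleus? No, because long glial processes often have none in view. Measuring farther out will not guarantee their exclusion either. I need GFAP staining alongside tubulin and a nuclear dye.

Once I have that, I'll get the slides coded and image all the way around pieces of the same size. My number will be how many fine, continuous, tubulin-positive fibers without GFAP cross a ring 200 µm from the border. Axons like to follow glia, so overlaps go to the confocal before I reject them. Five to eight attached pieces will give each retina's mean, and I'll compare right with left across the nine pairs.

I'll also log double-positive cells and outside GFAP area relative to explant area. The regrowth may be real, but the crossings will have to show it.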